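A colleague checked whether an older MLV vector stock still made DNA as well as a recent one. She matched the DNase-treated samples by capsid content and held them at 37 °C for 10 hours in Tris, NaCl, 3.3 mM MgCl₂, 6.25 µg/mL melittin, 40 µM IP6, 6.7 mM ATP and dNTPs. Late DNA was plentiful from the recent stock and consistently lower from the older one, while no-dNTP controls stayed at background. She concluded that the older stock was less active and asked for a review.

Her conclusion holds. Weak late signals can be the buffer's fault when permeabilized MLV receives IP6 and dNTPs without millimolar ATP or CTP, since even stable cores then copy their RNA poorly. Her reactions already contained 6.7 mM ATP, which is sufficient without the other ribonucleotides, and the recent stock shows that the mix supports synthesis.

She should finish the analysis in the ordinary way: convert Cq values to copies with her standard curve, divide by capsid input, and report the ratio of old to recent stock with its variation across replicates.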